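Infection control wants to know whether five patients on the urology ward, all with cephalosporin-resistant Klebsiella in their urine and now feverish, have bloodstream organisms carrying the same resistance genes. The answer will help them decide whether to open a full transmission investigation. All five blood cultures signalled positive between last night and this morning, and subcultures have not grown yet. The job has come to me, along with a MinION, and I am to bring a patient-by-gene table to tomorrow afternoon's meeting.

Reads from a positive bottle come from two sources: the patient's white cells, which do not multiply there, and bacteria, which have multiplied enough to trigger the instrument. The mixture is therefore usually about 60–70% microbial before I touch it.

My table depends on depth, because a gene missed in a thin dataset would make matching organisms look different. Removing human cells sounds like the way to get depth, yet its best return is one divided by the microbial fraction, or around 1.6-fold. It can also produce contaminated DNA that exhausts the pores early, leaving all five patients without an answer. What I need most is a flow cell that lasts the night.

This morning I will therefore take 1–1.5 mL from each bottle and begin the standard QIAamp BiOstic Bacteremia extraction at once, alongside a negative control. Its pelleting, bead beating and inhibitor removal are all the treatment the broth gets.

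Next I will measure DNA fluorometrically and check absorbance, paying most attention to A260/230, since a normal A260/280 can hide trouble. An A260/230 below 2.2 or an A260/280 below 1.8 means a 1.8× AMPure XP cleanup and another reading. These thresholds are rules of thumb, but I would rather re-extract a stubborn sample than pool it.

I will rapid-barcode 200 ng per patient, leave adaptive sampling off, and check pore survival after loading. Human reads will be filtered on the computer, which also tells me whether my assumed microbial fraction was right.

Coverage is Klebsiella bases divided by genome size. For 25× of roughly 5.5 Mb, I need about 140 Mb per patient, so I will budget 15–20 hours. Below that depth, I will enter undetected genes as unresolved.

Tomorrow I will check the species against the subcultures. I will tell the meeting that shared genes can justify an investigation without proving transmission, and that treatment still needs phenotypic susceptibility results.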